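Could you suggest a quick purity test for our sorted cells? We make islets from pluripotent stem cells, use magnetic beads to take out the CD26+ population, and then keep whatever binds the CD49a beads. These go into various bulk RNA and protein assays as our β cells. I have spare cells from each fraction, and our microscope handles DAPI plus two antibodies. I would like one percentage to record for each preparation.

Most people would first reach for insulin and glucagon, or perhaps insulin and SLC18A1 to find enterochromaffin cells. Both pairs leave δ cells unnamed. Although expected to wash through, δ cells can accompany β cells and may be most of your insulin-negative population. Experience differs between labs, so test your own sort.

Spend your two channels on insulin and somatostatin. Seed thinly enough to distinguish individual cells, then score about 500 DAPI+ cells as positive for insulin alone, somatostatin alone, both or neither. Record two percentages of that total: insulin alone for estimated β purity, and somatostatin alone for δ carryover. Cells with both are polyhormonal.

Next, compare INS, GCG and SST by qPCR across the CD26+, CD49a+ and unbound fractions. If SST is highest in the one you keep, that supports co-purification. Save glucagon and SLC18A1 for a second slide if GCG is high or many cells are unstained.

Where carryover is substantial, call the material β-enriched with δ cells, and compare δ percentages before interpreting differences between conditions.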